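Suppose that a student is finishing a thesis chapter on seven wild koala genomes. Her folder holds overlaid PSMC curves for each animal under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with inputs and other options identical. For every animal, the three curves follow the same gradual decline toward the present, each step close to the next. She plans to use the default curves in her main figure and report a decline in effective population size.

**Question 1. When does the choice of time intervals undermine a reading of recent koala history?**

It does so when the reading rests on an extreme peak confined to one interval. Such a peak resembles a boom and crash, but it is a known PSMC artifact, and its presence can depend on how the earliest intervals in the pattern are grouped. Splitting the first interval takes the peak away in some koalas and produces one in others. Someone holding only a split run therefore cannot know whether the setting introduced a peak, and a peak found under just some patterns should go uninterpreted.

**Question 2. Which fact settles the matter for this student?**

She already has the unsplit curve and both split curves for every animal, and they agree without any interval rising far above its neighbors. Since nothing else varied between the runs, those overlays are exactly the comparison that recent history calls for. There is no shifting peak to set aside and no persistent spike to send her back to the data. She also has no reason to pick different patterns for different animals, as that choice arises only where the patterns disagree.

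**Question 3. How should she complete the chapter?**

She should proceed as planned, with no further runs. First, she keeps `"4+25*2+4+6"` for all seven koalas, because agreement without spikes calls for the default. Second, she draws the main figure from those curves, stating the mutation rate and generation time used to scale them. All the animals then share one pattern, so the figure already compares them on equal terms. Third, she records in her methods which patterns she ran and why she retained the default, and puts the existing overlays in an appendix. Finally, she reports the gradual decline in effective population size that her curves show.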